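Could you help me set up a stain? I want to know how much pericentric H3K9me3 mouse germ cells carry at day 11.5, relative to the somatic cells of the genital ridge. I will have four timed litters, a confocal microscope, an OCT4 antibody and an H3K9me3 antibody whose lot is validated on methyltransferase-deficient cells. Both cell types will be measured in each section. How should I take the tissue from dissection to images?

Antibody specificity is the usual first concern, but your validated lot takes care of that.

I would think harder about using one kind of cell as the yardstick for another. A stain reports only the target that remains detectable after preparation, and cells in different states need not come through that preparation alike. Bright neighbours show that the reagents work, while leaving a dark cell unexplained.

Your germ cells are a known example. After routine fixation their H3K9me3 can seem nearly gone, although the somatic nuclei look normal. Altered epitope availability is suspected but unproven. You could end up describing erasure of a mark that is only somewhat reduced.

Surprisingly, more fixation preserves the signal, so build that in instead of counting on antigen retrieval. Fix the ridges for three hours in ice-cold 4% paraformaldehyde and cut cryosections, because paraffin is unreliable for this mark. Wash off the embedding medium with PBS, then post-fix on the slide for 30 minutes at 37 °C, for which 4% paraformaldehyde is again reasonable. Rinse, block and stain overnight at 4 °C, and image everything at identical settings.

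Keep one litter fresh for nuclear spreads. Dissociate the pooled ridges and let the cells dry slowly in 1% paraformaldehyde with 0.15% Triton X-100 at pH 9.2. Report a difference between the cell types only when the spreads show it too.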